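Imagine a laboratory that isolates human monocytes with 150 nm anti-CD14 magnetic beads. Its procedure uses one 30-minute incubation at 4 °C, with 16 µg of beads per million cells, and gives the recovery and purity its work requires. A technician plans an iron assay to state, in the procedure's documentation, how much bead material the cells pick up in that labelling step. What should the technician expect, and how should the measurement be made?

A single incubation misleads when its result is taken as the most that cells can carry. With nanobeads against abundant antigens on human monocytes and T cells, binding can level off at a third to a half of the attainable load. Measuring capacity therefore calls for further rounds with added beads.

Here, however, the quantity wanted is what an existing one-step procedure delivers. One incubation measures exactly that, and extra rounds would describe cells that the laboratory never produces. The measurement proceeds in the ordinary way.

1. Label replicate samples of 10^6 monocytes with 16 µg of beads for 30 minutes at 4 °C. Keep the routine buffer, volume and mixing, since the answer belongs to those conditions.
2. Treat an equal number of CD14-negative cells in the same way. Nonspecific binding and pelleted bead aggregates both contribute iron.
3. Dilute each sample to 10 mL and wash twice at 300 × g for 10 minutes to remove free beads.
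4. Count the recovered cells, so that washing losses are not mistaken for low binding.
5. Assay iron against standards containing 1–9 µg of beads and two million blood mononuclear cells. Pool replicates if needed to fall within that range, and match the cell content of samples and standards.
6. Divide bead mass by cell count for each sample. Report the monocyte value as total carried material, and subtract the negative-cell value to obtain specific binding.

The technician should expect most beads to be washed away. The unbound share can be about 95%, which at this dose would leave a little under 1 µg per million cells. A larger bead dose would give a higher figure, but that is no fault in a separation whose recovery and purity are already adequate.

Keep the single incubation, and document the result as the load delivered by this procedure at the stated dose and time.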